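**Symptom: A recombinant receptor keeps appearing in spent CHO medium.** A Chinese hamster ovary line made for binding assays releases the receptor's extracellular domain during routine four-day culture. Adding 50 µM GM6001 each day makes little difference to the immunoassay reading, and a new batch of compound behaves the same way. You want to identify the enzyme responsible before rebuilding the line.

**Action:** Test ADAM17 by stable knockdown. Fresh, concentrated GM6001 or BB-94 can miss its contribution to prolonged basal release, so continued shedding does not clear it. Whether CHO cells behave this way needs checking directly. Introduce two different shRNAs against hamster ADAM17, confirm loss of the protein when collection begins and ends, and measure soluble receptor per cell against a non-targeting line. Lower release with both implicates ADAM17. For corroboration, overexpress TIMP-1, TIMP-2 and TIMP-3 separately, expecting only TIMP-3 to inhibit. Look elsewhere only when strong depletion convincingly leaves release unchanged.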